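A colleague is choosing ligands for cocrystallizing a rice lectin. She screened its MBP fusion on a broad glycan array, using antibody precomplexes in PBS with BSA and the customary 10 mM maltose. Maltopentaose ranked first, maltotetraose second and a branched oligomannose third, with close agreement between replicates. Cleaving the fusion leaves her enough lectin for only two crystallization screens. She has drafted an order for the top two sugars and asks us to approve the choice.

**Review**

Hold the order, because the two leading sugars may be binding the part of the protein she is about to cut off. Both are good MBP ligands. Although 10 mM maltose is some 10,000 times its Kd for MBP, it can fail to keep the tag off these tighter-binding chains, probably helped by the avidity of clustered protein on crowded spots. Replicate agreement offers no protection, since tag binding is reproducible too.

She should rebuild the ranking using maltotriose, which binds MBP about six times more tightly than maltose does.

First, she should prepare PBS at pH 7.4 containing 0.1% BSA, any required metal ions and **10 mM maltotriose**. The precomplexed fusion should sit in this for 15 minutes before going onto the slide. Any antibody applied separately needs the same competitor.

Next, she should wash twice in buffer with 0.01% Tween-20 and once without detergent, with **1 mM maltotriose present each time**, and then spin the slide dry and scan it.

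In parallel, she needs free MBP at matching molarity, precomplexed identically, both with and without maltotriose. The competitor should erase its maltodextrin signals, including those on the longest chains. She should verify that her antibody still detects MBP with ligand bound. These checks matter because the concentrations have not been optimized and the wash recipe is less secure than the binding step. Residual signals call for more maltotriose in the washes or a lower protein concentration.

Finally, she should rank only the glycans that are positive across all replicates and absent from the blocked MBP control, and buy from that list. The oligomannose is a sensible candidate if it passes.

Losing the maltodextrin hits would leave genuine α-glucan binding unresolved, since maltotriose could occupy the lectin as well. Given her poor cleavage yield, a differently tagged construct is the economical way to test that.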